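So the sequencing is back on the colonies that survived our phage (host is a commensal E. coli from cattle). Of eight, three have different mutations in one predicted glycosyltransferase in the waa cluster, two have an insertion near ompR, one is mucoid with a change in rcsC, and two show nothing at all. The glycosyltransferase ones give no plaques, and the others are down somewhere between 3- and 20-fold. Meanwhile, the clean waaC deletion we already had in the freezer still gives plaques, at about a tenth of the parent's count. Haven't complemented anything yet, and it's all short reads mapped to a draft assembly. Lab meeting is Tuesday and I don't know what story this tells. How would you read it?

I'd read it as a phage that uses the LPS outer core, or O-antigen attached to it, as its main receptor, possibly with a porin as a second route in. Three different mutations in one gene are strong evidence even before complementation. The ompR insertions could lower OmpC or OmpF, and the rcsC mutant probably masks the surface with capsule. The two blanks are unresolved, since mapping to a draft easily misses IS insertions.

The catch is waaC. It should remove everything a later core transferase adds, yet it's more sensitive than your transferase mutants. I'd consider these explanations, in order:

- Deep truncation also removes O-antigen, which can expose a second receptor even if the parent strictly needs a core sugar for infection. Your transferase mutants may still hide that receptor, especially if they lose only a side-branch sugar and keep O-antigen. Deleting waaC in a transferase mutant should then restore plaques, and removing the right porin from the waaC strain should abolish them.
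- The freezer strain has a different background or isn't what the label says. Check its history and deletion junctions, and remake it in your parent if needed.
- Your stock contains a second phage or an abundant host-range variant. Purify plaques from the waaC lawn and retitre on both hosts. Roughly equal counts suggest a variant, while the same tenfold drop points to the host.

Before Tuesday, I'd prioritise that replating, the PCR and a silver-stained LPS gel of the parent, waaC and all eight survivors. A retained ladder in the transferase mutants would suggest a missing side branch, while a main-chain truncation should give no ladder and a core running between the parent's and waaC's. If there's time, add a ten-minute adsorption assay (include waaC, since plaques can hide poor binding), assemble the two blanks de novo, and check whether the ompR insertions are identical, as they could be siblings.

Afterwards, complement the transferase and delete waaL in the parent. Resistance would point to an O-antigen requirement, while sensitivity could reflect either core binding or an exposed porin. Use long reads if the blanks stay unexplained.

For the slide, I'd say "Resistance implicates LPS, with a possible second receptor", and show waaC as the open question.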